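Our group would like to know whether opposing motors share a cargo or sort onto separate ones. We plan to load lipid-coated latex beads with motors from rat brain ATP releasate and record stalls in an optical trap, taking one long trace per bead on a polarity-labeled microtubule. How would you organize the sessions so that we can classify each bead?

Divide each bead's time among several placements. Lipid-coated beads with brain motors usually pull in one direction for as long as they stay in place, and many pull the opposite way after being released and brought back. One long trace would make shared cargoes look segregated.

Use 500-nm beads coated with 95% phosphatidylcholine and 5% phosphatidic acid, for which this behavior is established. Wash them so that motors arriving from solution do not confuse the result.

For each bead, record enough stalls to establish direction, then lift it until it touches neither microtubule nor coverslip. Interrupt the trap briefly and retrieve the same bead. Wait a few seconds, lower it onto the microtubule you just used, and record again. Expect this first retest to expose the opposite activity in roughly half.

Spend the remaining time on more placements of the beads that have not reversed, since they may also be mixed. Classify every bead that pulls both ways as a shared cargo, and report the others with their direction and the number of placements tried.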